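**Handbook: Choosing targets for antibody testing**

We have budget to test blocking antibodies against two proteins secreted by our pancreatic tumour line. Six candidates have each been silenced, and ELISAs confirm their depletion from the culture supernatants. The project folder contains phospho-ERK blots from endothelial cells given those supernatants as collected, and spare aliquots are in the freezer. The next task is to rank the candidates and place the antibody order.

Ranking by the existing blots is tempting, but could discard real contributors, because residual ligand and redundant factors can keep ERK maximally activated.

1. Titrate control supernatant from neat through 1:5, 1:20, 1:50 and 1:100, continuing until signalling falls, to locate the plateau.
2. Fix a dilution just below that plateau and comfortably above background, so that losing ligand can register.
3. Retest every knockdown against control at that same dilution before ranking, so that comparisons are fair.
4. Keep both sets of results, because contributing after dilution does not establish necessity at full strength.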